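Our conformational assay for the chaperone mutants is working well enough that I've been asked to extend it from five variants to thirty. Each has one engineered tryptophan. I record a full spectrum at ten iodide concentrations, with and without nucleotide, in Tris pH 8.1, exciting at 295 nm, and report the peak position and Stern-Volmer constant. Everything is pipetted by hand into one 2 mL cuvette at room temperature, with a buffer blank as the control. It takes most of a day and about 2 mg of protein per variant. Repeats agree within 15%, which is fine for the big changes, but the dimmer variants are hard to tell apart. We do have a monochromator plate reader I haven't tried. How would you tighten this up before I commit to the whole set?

I'd move to the plate reader, after validating it on your brightest and dimmest variants over three days.

1. Before scaling up, run the tryptophan-free parent at matched concentration, pH and settings, with and without nucleotide. Some protein tyrosines ionize by pH 8.1, absorb at 295 nm and emit at 340 to 345 nm. Buffer blanks miss this, and it can skew both your readouts, especially in dim variants. If emission is negligible, carry on. Otherwise, titrate A295 against pH, where a rise near 8 suggests tyrosinate. Subtracting the parent is only approximate, so lower the pH if activity allows, or put 7-azatryptophan at key sites (excite at 310 nm, read at 380 nm).
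2. Use black, low-binding plates, read from the top without a lid, and confirm that 295 nm excitation gives signal several times background. Six iodide concentrations, two nucleotide states and triplicate 100 µL wells at 0.1 mg/mL need about 0.4 mg per variant.
3. Span 0 to 0.25 M KI, balanced with KCl so that ionic strength doesn't shift the conformation. Add 0.1 mM thiosulfate to fresh stock to suppress triiodide, which absorbs your excitation light.
4. Hold 25 °C, since both tryptophan fluorescence and Tris pH vary with temperature.
5. Match blanks for iodide and nucleotide, because background errors hurt dim variants most. Include a reference variant and N-acetyltryptophanamide with and without nucleotide on each plate to expose drift and inner filtering.
6. Fit Stern-Volmer constants at one emission wavelength, and scan only the iodide-free wells for spectral centre of mass, which is steadier than peak position.
7. Use saturating nucleotide and fixed timing, especially if ATP is being hydrolysed.

Aim for repeats within 5 to 10%. For variants that remain too dim, triple the protein concentration or use a thermostatted 100 µL microcuvette, though neither fixes background from the protein itself.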